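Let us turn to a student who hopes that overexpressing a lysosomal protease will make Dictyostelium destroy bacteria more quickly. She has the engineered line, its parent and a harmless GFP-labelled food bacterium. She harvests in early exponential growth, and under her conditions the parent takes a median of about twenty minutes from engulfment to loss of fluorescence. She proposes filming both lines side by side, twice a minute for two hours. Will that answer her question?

Yes, it should. Trouble arises when controls finish within 3–5 minutes, as sparse amoebae can with Klebsiella. Then you grow denser cultures to slow the baseline and make room for acceleration. But her parent already takes twenty minutes, or forty frames, so she has that room.

She should go ahead with her usual cultures, harvested at matching densities. In each independent experiment, she builds Kaplan–Meier curves from engulfment and divides the parent's area over 0–75 minutes by the engineered line's. Ratios consistently above one mean faster destruction.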